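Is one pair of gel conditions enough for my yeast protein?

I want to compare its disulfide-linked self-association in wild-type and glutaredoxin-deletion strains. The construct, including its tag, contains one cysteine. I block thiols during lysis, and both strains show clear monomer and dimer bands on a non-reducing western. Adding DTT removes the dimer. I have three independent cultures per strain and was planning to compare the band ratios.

Go ahead with your non-reduced and reduced lanes, and compare dimer/(monomer + dimer) in the non-reduced ones across your cultures. A graded reductant series becomes useful when a very cysteine-rich protein is entirely oligomeric in every sample, concealing how many bonds hold each subunit. Your protein has one cysteine, so each subunit can form only one disulfide, and both forms are already visible. A change in bonding can therefore show directly in the ratio. Keep handling matched and exposures unsaturated, and use the DTT lanes to check total expression.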